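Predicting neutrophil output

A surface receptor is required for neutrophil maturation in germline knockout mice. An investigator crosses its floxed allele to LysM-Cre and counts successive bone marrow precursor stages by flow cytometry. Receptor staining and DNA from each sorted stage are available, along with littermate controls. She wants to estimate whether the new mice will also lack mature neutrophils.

Conventionally, protein is assumed absent once Cre is expressed, which ignores delayed excision and slow turnover.

At any stage, let d be the fraction of cells fully deleted. These retain r = (deleted fluorescence − background) / (stage-matched control fluorescence − background). Undeleted cells contribute 1 − d, so mean relative protein is approximately P = (1 − d) + dr.

Thus P approaches zero only when deletion is nearly complete and leftover protein has cleared. Estimate d by genotyping and P by staining, stage by stage. Predict the germline block only if most cells lose the receptor before it is required.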